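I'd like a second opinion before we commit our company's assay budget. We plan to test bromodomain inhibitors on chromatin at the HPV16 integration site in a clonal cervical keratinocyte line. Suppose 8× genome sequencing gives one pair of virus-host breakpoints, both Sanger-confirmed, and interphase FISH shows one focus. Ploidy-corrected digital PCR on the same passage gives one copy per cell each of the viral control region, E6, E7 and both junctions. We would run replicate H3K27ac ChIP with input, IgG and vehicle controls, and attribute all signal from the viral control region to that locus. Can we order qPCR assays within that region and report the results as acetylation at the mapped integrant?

ChIP followed by qPCR pools every template that matches the primers, so assigning viral signal to one locus requires that the amplified sequence occur only there. In HPV16 lines, that could fail through residual episomes, a second integration or tandem copies at one site.

Sequencing at 8× could miss a junction, and a single FISH focus cannot distinguish one copy from a compact array. Even one breakpoint pair is compatible with repeated units of viral and flanking host DNA, since amplification can reproduce the same junctions. Those observations alone would therefore leave room for averaging across active and silent copies.

The digital PCR resolves this. An array or an appreciable episome population containing the control region would push its count above one, and amplification with host flanks would raise the junction counts too. Instead, the control region, E6, E7 and both junctions all agree at one copy per cell. Ploidy correction removes the main normalization concern, and measurement on the same passage of a clonal line makes drift or a substantial hidden subpopulation unlikely. The uninterrupted host allele has no viral sequence and cannot contribute template.

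Chromatin fragments may carry acetylated nucleosomes from just beside the amplicon, but that is the normal resolution of ChIP and still places the signal at this locus. Bromodomain inhibitors can also displace acetylation readers without changing H3K27ac, which bears on the outcome of the experiment but leaves the attribution intact. Input, IgG, vehicle and replicates cover the intended comparison.

With high confidence, the answer is yes. The company can order the control region assays and report the results as H3K27 acetylation at the mapped integrant.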